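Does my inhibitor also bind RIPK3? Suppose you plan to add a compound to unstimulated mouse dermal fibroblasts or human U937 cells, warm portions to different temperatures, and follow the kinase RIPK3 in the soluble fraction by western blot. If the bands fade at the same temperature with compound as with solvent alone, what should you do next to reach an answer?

Most people would repeat the blot with more compound, but another negative would settle nothing. In both cell types, even the established RIPK3 inhibitor GSK′872 produces no detectable shift at 20 µM, despite binding the isolated kinase domain.

Switch to that purified domain. Add SYPRO Orange, a dye that reports unfolding, and compare melting temperatures with solvent, 30 µM GSK′872 and your compound diluted threefold from 30 µM. Follow with a kinase activity assay. If GSK′872 shifts and inhibits the protein while yours does neither, report that yours probably misses this domain.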